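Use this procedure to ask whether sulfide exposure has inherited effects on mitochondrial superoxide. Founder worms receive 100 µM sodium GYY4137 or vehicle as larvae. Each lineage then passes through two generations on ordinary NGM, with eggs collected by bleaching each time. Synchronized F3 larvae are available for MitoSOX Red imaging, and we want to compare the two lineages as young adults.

The usual approach is to rear larvae on dye plates, which can mislead when those plates also contain GYY4137, because it can quench the probe and mimic low superoxide. Here only the founders received donor, generations before staining. The reagents never meet, so use the ordinary procedure without a compatibility test.

1. Place both sets of F3 larvae on identical seeded plates containing 10 µM MitoSOX by total volume, so that they have equal access to probe.
2. Raise them to young adulthood at 20°C in darkness to protect the dye. Keep unstained siblings to establish autofluorescence.
3. Feed them on dye-free lawns for one hour to remove probe from the gut.
4. Record both lineages with unchanged microscope settings, and quantify terminal pharyngeal bulbs from the original files so that brightness is comparable.
5. Assess membrane potential alongside, because an inherited depolarization would reduce uptake.
6. Back up any decrease with a second redox readout, as you would for any MitoSOX result, before attributing it to lower superoxide.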